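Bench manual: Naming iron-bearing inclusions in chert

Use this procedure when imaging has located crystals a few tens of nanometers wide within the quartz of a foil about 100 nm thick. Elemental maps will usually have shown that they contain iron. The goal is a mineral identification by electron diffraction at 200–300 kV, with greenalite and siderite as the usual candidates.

1. Finish texture and valence work and save an initial pattern, because what follows is irreversible.
2. Practice on an unimportant inclusion, since dose thresholds are unmeasured.
3. Illuminate the entire selected area, without fully focusing, until quartz spots dissolve into a halo near 4 Å. Quartz amorphizes before these minerals, taking with it the double diffraction that spot subtraction would miss.
4. Record and index the surviving spots, checking that they have not moved.
5. For greenalite, require the roughly 23 Å superlattice plus 7.2 Å basal planes, because related silicates share those planes.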